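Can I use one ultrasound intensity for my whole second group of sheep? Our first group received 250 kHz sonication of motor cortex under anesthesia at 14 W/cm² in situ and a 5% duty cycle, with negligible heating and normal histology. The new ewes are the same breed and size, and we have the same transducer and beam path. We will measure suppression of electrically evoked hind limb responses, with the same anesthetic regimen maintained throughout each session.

Yes, keep your established intensity. Carrying a setting over becomes a problem when sheep are sonicated awake, because they may shake their heads or move suddenly at levels that were uneventful under anesthesia. Those animals need brief individual tests and often end up near a third of the original intensity.

Your ewes remain anesthetized under the same conditions, so that reason for lowering the dose is absent. Check the transducer calibration, run everyone at 14 W/cm², hold anesthetic depth steady, and compare evoked amplitudes with baseline and your usual controls.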